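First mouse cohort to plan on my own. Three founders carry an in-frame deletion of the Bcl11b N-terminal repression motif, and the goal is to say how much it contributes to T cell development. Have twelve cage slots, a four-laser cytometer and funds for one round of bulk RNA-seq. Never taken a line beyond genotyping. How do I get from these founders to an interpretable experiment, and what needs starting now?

Start breeding each founder to wild-type mice of the same strain now, request a Bcl11b null allele, and check that your animal protocol covers all the genotypes. Founders are often mosaic, so don't phenotype them. Sequence the deletion and its flanks in N1 pups, keep two independent lines, ideally with identical alleles, and backcross once more before intercrossing heterozygotes. In parallel, cross deletion heterozygotes to null heterozygotes, giving one quarter deletion-over-null pups. Expect data in nine to twelve months.

Use about five cages for breeding and seven for offspring. Aim for six to eight mice per genotype, comparing littermates of both sexes at six weeks, which means roughly 30 pups per cross, staggered to fit. Genotype the first litters early, as Bcl11b nulls die around birth. If either mutant genotype is missing, switch to E17.5 or E18.5 thymus.

Meanwhile, practise on wild-type thymus and spleen with a viability dye, a lineage dump, CD4, CD8, CD44, CD25, c-Kit, TCRβ and TCRγδ, adding Foxp3 and intracellular Bcl11b in a second panel. Record absolute counts. Use an antibody that binds outside the deletion and compare matched stages. Reduced protein would change your interpretation, and so would an increase: if the motif helps repress Bcl11b itself, extra protein could make even a clear defect an underestimate. If levels are unchanged, homozygotes suffice and you can drop the null cross. Otherwise phenotype both mutants, with null heterozygotes as a dosage control.

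To say how much the motif contributes, you need a loss-of-function benchmark, so ask now about tissue from a conditional knockout or matched null embryos.

Save the RNA-seq until flow shows the earliest affected stage, then sort that population from four mice per genotype, comparing wild type with whichever mutant has protein nearest normal. Whole thymus would mostly report changes in cell proportions.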